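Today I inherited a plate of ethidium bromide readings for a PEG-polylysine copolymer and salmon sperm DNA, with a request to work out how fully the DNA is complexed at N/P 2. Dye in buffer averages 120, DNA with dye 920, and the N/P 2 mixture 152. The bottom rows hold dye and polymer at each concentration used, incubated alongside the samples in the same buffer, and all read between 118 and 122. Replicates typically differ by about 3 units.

Ordinarily I would take one dye-only value off every well, which goes wrong if the polymer dims the dye. Preliminary evidence suggests that PNIPAm-graft-PEG-block-polylysine can do so by about a quarter without DNA. In that case, a polyplex well level with dye alone can still hold plenty of accessible DNA, and each polymer concentration needs its own polymer-plus-dye blank subtracted.

The bottom rows settle whether that applies to me. They contain no DNA, cover every concentration and were handled like the samples. Taking their readings as P and dye alone as B, the quenched fraction, 1 − P/B, stays within 0.02 of zero. That is no larger than my replicate scatter. This polymer is not measurably quenching in this buffer, so the single blank is right.

I will go ahead with 100 × (152 − 120)/(920 − 120), which gives 4% relative dye accessibility, or 96% exclusion. The remaining ratios get the same treatment. As with any such titration, I will look for a plateau and confirm binding by gel retardation.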